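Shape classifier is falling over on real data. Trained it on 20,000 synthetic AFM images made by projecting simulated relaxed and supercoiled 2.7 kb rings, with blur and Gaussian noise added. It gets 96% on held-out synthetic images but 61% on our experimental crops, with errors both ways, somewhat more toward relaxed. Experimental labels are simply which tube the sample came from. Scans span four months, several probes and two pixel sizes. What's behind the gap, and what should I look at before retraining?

My best bet is that your simulated shapes differ from real adsorbed DNA, with imperfect labels adding to the gap. Projecting a 3D ring creates crossings that a molecule settling on mica often loses. Check your deposition salt: with magnesium, a supercoiled plasmid this size may keep only a few crossings as writhe shifts into twist, while nickel preserves more. Your network may therefore call intact supercoiled rings relaxed. The 96% only shows that it understands the simulator.

The tubes aren't ground truth either. Supercoiled preps contain nicked circles, often more with storage, so some of those relaxed calls are probably correct. Run both samples on an agarose gel without intercalator, post-stain and quantify the bands. If 20% of the supercoiled tube is nicked, a perfect classifier scores only about 90% on balanced classes. Nicking alone won't explain errors both ways, so check for incomplete relaxation too.

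The third suspect is imaging. Blur and Gaussian noise miss tip broadening, scan line offsets and flattening artefacts, and two pixel sizes change the apparent scale. Split the confusion matrix by date, probe and pixel size, checking whether both tubes were imaged under each condition.

The quickest way to separate these is to label about 200 crops blind as open, interwound or unclear, ideally with a colleague. If you agree with the model against the tube, suspect the sample or deposition. Use the gel to decide which, since an open ring isn't necessarily relaxed. If you agree with the tube against the model, suspect the synthetic data. Then compare real and synthetic crossing counts and radii of gyration for shape mismatch, and strand widths and heights for rendering mismatch.

Fix whichever fails by simulating adsorption matched to crossing counts in your buffer, rendering with a range of tip radii on real empty mica backgrounds, or standardising pixel size and height normalisation. If a gap remains, fine-tune on a few hundred real crops from gel-checked samples, holding out whole sessions for testing. Keep a logistic regression on simple shape features as a baseline, since it may be all you need.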